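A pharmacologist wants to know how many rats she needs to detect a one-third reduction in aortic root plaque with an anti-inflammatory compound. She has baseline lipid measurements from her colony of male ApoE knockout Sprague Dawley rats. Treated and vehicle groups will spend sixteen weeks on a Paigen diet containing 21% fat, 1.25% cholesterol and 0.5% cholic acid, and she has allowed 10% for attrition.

No attrition allowance can rescue this design. Although wild-type rats tolerate this diet for months, it can kill every knockout within two weeks, suddenly and apparently through pulmonary edema. Settle the diet before calculating numbers. Use chow, which yields mild root lesions by six months of age, or pilot a milder diet in a few knockouts for at least four weeks, checking breathing twice daily. Then size the groups from plaque variability on the chosen diet. The mortality evidence comes from one laboratory and results elsewhere are mixed, so verify survival in your own line.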